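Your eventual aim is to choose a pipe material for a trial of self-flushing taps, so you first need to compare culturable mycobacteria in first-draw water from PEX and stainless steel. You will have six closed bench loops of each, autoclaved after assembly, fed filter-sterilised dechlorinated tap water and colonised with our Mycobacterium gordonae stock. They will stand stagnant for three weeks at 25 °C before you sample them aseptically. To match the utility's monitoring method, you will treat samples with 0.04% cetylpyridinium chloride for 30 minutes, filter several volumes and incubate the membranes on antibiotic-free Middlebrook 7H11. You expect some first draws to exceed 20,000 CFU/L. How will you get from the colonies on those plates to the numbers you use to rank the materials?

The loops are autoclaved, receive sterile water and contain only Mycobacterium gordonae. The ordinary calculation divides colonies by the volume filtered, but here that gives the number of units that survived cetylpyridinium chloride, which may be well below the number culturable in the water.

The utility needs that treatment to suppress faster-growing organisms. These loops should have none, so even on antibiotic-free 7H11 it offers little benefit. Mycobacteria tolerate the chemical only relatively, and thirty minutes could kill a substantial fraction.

Does that matter for the decision? A shared fractional loss cancels in the ratio between materials, and the same strain is being handled identically throughout. The intended figure is also what the utility's method recovers, so I only need to label the results that way.

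Could anything inflate the counts instead? That would require other organisms to survive treatment and be mistaken for mycobacteria. Sterile loops seeded with one stock have no such background, however long they stand or however many colonies they yield.

This leaves ordinary counting. At 20,000 CFU/L, a millilitre yields about twenty colonies, so the smaller volumes will serve for the richest draws and the larger ones for sparse draws. Confluent membranes would be left out of the calculation.

I would go ahead with the treated samples on antibiotic-free 7H11, count colonies directly as M. gordonae after equal incubation, and divide by the litres of sample on the readable membranes. Each loop contributes one log concentration, and the ranking comes from the ratio of geometric means, six against six, with its confidence interval. An acid-fast stain of any odd-looking colony would cover accidental contamination. I am confident that this gives a sound comparison.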